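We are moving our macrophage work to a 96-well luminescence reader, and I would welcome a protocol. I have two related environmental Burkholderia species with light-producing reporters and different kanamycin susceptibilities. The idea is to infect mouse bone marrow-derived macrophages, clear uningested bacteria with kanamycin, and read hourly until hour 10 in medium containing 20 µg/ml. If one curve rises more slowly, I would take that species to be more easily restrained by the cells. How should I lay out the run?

Record the curves in antibiotic-free medium, after a short kill step and thorough washing. When two related Burkholderia species are counted by plating from these macrophages, seven hours in 20 µg/ml kanamycin reduces both counts and casts the more sensitive species as the poorer survivor. With the drug omitted, they multiply similarly. This happens although the dose does little or no killing in medium, so a cell-free control would not clear your original plan.

1. Establish a kill dose that eliminates both species in your culture medium within one to two hours. Two hours of 500 µg/ml kanamycin is workable for relatively resistant Burkholderia, so check it against yours.
2. Seed a reader plate and matching wells for plating, including uninfected wells for background.
3. Infect for one hour at one bacterium per cell.
4. Apply the kill step, wash thoroughly, and add medium without any antibiotic.
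5. Take the baseline at hour 3, and read hourly through hour 10.
6. Plate supernatants and lysates from the matching wells at baseline and at the end.
7. Subtract background, divide each well's signal by its own baseline, and check the increases against those in colony counts.

Is this sure to work? You can rely on it to remove any gap that depends on kanamycin remaining in the medium. It does not guarantee that all the light comes from inside cells, since outside bacteria are now free to grow. For the Burkholderia pair in which the bias is known, supernatants appear to contain very few bacteria through 10 hours, with the first arriving at about 8. Your species may allow more regrowth, which is why step 6 belongs in every run.

Run the plate without the drug, and compare the curves over a period in which supernatant counts stay low.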